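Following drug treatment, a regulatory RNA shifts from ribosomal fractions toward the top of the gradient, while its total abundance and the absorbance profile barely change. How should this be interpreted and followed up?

This most likely reflects selective release from ribosomes or associated mRNAs, since stable abundance and absorbance argue against degradation or global translational shutdown. However, the RNA could also have left another large complex or stopped being translated itself.

First confirm the shift in three replicates, spiking each fraction before extraction and checking that summed recovery matches between treatments. Then treat drug-free cells with puromycin, omitting cycloheximide. A similar shift supports association with translating ribosomes, while ribosomal protein IP is the better test for RNA near 40S–80S.

Next, run a time course, following candidate target mRNAs and partner proteins, because the trace hides transcript-specific changes. Release within minutes suggests direct action or signaling, whereas hours suggests a secondary response. Finally, test whether depleting the RNA mimics or blunts the drug's effect.

The drug might also just weaken binding, letting the RNA detach during the spin. To check, see whether fixing cells removes the shift, titrating formaldehyde toward 2% with sonication, since mild fixation can miss labile contacts.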